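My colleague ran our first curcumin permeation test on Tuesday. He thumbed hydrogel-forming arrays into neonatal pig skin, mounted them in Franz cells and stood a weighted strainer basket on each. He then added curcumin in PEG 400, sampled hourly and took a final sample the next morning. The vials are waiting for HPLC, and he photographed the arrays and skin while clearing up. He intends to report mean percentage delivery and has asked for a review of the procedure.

The baskets are the part to change. They admit liquid, but they do not dependably hold needles in the skin. The hydrogel must draw water from the tissue, since it swells hardly at all in PEG 400. An array that rises early therefore delivers nothing, and the mean would partly reflect how many arrays stayed put.

He should match the photographs to the assay results. An imprint, unswollen needles and a blank receiver together indicate lost retention and say nothing about curcumin's permeability. I recommend repeating the run with a grid locked into the cell.

1. Measure curcumin's solubility and choose a receiver co-solvent level that maintains sink conditions. A range of 5–30% is a starting guide.
2. Attach skin about 350 µm thick beneath a 0.5 mm steel spacer ring, so that the array has room to swell.
3. Rest the skin on dental wax and press the array in for 30 seconds, using a flat syringe plunger if necessary.
4. Cover spacer and array with a rigid steel grid, 28 mm across and 0.5 mm thick, with about 60 mm² open centrally.
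5. Seat the donor on the grid and clamp the entire stack to the receiver. The array is now restrained with its backing still accessible.
6. Add about 1 mL of formulation and seal the donor.
7. Take the first sample by 15 minutes, as there may be almost no lag.
8. Run needle-free cells alongside to account for liquid touching the surrounding skin.
9. On dismantling, check that every array is swollen and embedded, and stain with methylene blue to see the full pattern of holes.

Support for this design is limited to small-scale work with one hydrogel, and its failure rate is unknown. He should first try the spacer against the thickness and swelling of our own backings.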